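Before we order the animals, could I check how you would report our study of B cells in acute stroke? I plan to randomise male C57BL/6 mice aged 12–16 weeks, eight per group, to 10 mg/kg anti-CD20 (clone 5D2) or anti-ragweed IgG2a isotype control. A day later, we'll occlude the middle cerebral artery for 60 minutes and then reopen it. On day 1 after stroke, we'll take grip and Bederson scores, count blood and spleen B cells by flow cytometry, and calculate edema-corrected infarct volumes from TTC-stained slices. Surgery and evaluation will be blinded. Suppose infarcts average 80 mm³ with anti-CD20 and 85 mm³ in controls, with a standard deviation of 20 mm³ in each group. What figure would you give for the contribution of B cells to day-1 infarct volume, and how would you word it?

Let's first see whether the antibody could run out or act too slowly. A 25 g mouse receives 250 µg, or roughly 10¹⁵ molecules. Against that we have roughly 10⁸ B cells with 10⁵ CD20 molecules each, giving 10¹³ sites. We have about a hundredfold excess, and IgG persists for days. Blood B cells clear within hours, while tissue depletion takes a day to several days, so some splenic cells may remain at occlusion. Our flow counts come 48 hours after dosing and may somewhat overstate depletion at that point, but the circulating cells with ready access to the brain should already be largely gone.

Could the antibody affect the stroke independently of B cell loss? CD20 is essentially restricted to the B lineage, and the isotype control matches the IgG2a load, which is roughly a hundredth of the dose used for immunomodulation with intravenous immunoglobulin. The control doesn't mimic the clearance of coated cells, but much of that precedes surgery. To conceal an important effect, clearance would have to shift infarcts by perhaps 20 mm³ in just the opposite direction, which is unlikely.

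Now we set the difference beside the noise. The difference is 5 mm³, and its standard error is 20 × √(2/8), or 10 mm³. That gives a 95% interval of about ±21 mm³. Eight per group provides 80% power only for a difference near 30 mm³, and detecting 15 mm³ would take about 30 per group.

Assuming flow confirms depletion, we would write: "Anti-CD20 B cell depletion had no detectable effect on day-1 infarct volume (80 versus 85 mm³; difference −5 mm³, 95% CI about −26 to +16; p ≈ 0.6)." We shouldn't present the nominal 6% as an established B cell contribution. The result argues against a large acute role, while leaving modest effects, and those of pre-existing antibodies, open.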